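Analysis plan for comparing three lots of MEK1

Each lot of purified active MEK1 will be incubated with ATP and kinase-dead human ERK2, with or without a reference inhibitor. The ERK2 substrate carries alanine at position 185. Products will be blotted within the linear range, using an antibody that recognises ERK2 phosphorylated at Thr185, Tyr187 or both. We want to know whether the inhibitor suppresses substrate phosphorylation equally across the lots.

An antibody against two neighbouring sites becomes hard to interpret when it pools singly and doubly phosphorylated forms that change in opposite directions. Here residue 185 is alanine and cannot accept a phosphate, so the antibody has only one form to detect, pTyr187. The band therefore tracks that product directly. We will subtract background, divide each phospho-signal by total ERK2, and calculate percentage inhibition as 100 × (1 − treated/vehicle). The lots will be compared on mean inhibition across replicate reactions.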